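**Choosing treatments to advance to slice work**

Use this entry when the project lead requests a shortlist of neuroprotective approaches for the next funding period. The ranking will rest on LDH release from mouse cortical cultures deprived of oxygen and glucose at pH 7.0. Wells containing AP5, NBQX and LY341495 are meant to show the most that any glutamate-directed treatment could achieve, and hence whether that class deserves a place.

LDH accumulates as cells rupture, so each reading combines the insult with any harm the treatment adds. In these cultures at pH 7.0, combined D-AP5, NBQX and LY341495 increase death that depends on the proton-gated channel ASIC1a. Those wells therefore cannot set a ceiling on glutamate-directed protection.

1. **Require blocker and vehicle wells in both wild-type and Asic1a-knockout cultures.** Knockout largely prevents the added harm, exposing the channel's contribution. Without knockouts, use 100 ng/ml PcTX-1, which suppresses injury.
2. **Use 50 µM pure D-AP5, with the other blockers at 10 µM each.** The L-isomer in DL-AP5 directly increases ASIC1a currents in transfected cells.
3. **Match pH within 0.02 units after dosing, then deprive for 1 h at pH 7.4 and 7.0.** Channel activity depends steeply on acidity.
4. **Collect live/dead counts and medium glutamate alongside LDH, but rank on injury.** High glutamate could be either a cause or a consequence of death.
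5. **Do not reject the class because blockade fails.** Glutamate still potentiates ASIC1a directly. When the ASIC1a control reduces injury, shortlist ASIC1a inhibition and keep glutamate-directed treatments under consideration.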